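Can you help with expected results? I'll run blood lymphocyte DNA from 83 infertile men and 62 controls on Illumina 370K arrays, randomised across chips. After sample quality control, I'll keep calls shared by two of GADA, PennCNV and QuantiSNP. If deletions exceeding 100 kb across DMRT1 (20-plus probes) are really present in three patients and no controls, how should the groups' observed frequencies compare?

The first consideration is whether real deletions could be lost through consensus calling. A heterozygous deletion spanning at least 20 probes produces a sustained fall in intensity together with an absence of heterozygous genotypes. In samples passing quality control, that is comfortably within the reach of all three callers. Requiring two to agree mainly sacrifices small, marginal events, and slightly different boundaries do not matter when calls are matched by overlap.

False calls in controls are the other possibility. Noise would have to mimic a long deletion at this particular locus in two algorithms, which is unlikely with good blood DNA. Randomisation prevents chip effects from systematically favouring either group, and DMRT1 is autosomal, on 9p, so male sex chromosome dosage causes no complication.

The observed frequencies should therefore match the true ones: 3 of 83 patients, or about 3.6%, against 0 of 62 controls, with small changes if quality control removes samples. The excess would be descriptive, because a two-sided Fisher's exact test gives p of about 0.26. The three deletions should be detected, but establishing an association with infertility would require a larger cohort or additional control data.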